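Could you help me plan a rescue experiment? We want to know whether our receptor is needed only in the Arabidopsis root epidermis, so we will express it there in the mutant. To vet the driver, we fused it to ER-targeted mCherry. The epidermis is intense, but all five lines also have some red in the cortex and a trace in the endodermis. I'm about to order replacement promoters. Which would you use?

The usual approach is to reject any driver that lights up extra layers, but that assumes the fluorescence was made there. Your construct can also yield free mCherry, which moves through plasmodesmata in every line.

Before ordering, take thin, magnified confocal sections through cortical nuclei, with exposure set for the cortex. An ER network around dark nuclei would indicate a broader driver. Filled nuclei and cytoplasm, against ER signal in the epidermis, suggest movement. Weak expression would remain possible, so confirm the boundary with ER-targeted CFP at comparable sensitivity before using this driver for rescue.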